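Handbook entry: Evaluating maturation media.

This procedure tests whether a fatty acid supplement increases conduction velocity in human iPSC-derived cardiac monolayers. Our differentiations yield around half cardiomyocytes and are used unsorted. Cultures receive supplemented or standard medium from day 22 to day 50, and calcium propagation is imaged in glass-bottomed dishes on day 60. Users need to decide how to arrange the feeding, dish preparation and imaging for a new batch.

The treatment begins after day 20, so unsorted cells should already be in their imaging dishes when it starts. Treating first and replating afterwards risks patchy connections that could hide any benefit of the medium.

1. Replate both arms together on days 12-18, preferably day 15, once contraction is coordinated. Cells of this age are better able to rebuild a uniform sheet.
2. Keep dissociation gentle to limit damage, using about 5 minutes in TrypLE at 37°C. Plate on Matrigel in RPMI/B27 containing 10 µM Y-27632.
3. Give the entire treatment in those dishes. Another passage would bring the risk back.
4. Take no maps, including baselines, within 10 days of seeding, because recovery could be mistaken for maturation.
5. Keep undissociated wells in each medium to show what replating itself changes.
6. On day 60, confirm unbroken waves and 1:1 capture at 60 and 100 bpm before comparing velocities. Connexin 43 staining cannot establish this.
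7. With an unfamiliar line, first try days 14, 18 and 24 and image at one age, because the window has had little independent testing.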